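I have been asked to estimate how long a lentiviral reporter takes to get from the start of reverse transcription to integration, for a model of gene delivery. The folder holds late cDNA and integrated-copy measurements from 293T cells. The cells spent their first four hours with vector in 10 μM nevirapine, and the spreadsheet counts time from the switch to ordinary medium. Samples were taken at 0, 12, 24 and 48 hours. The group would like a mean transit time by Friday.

My estimate depends on whether copying really began at the spreadsheet's zero. After such a pulse, I should expect cDNA to stay flat or creep upward for a few hours. Any waiting would be counted as transit time, and a first sample at twelve hours cannot resolve it. Adding particle decay will not necessarily rescue the fit, since a model with decay and instant drug removal can still recover too quickly.

I need a recovery measurement first. I will request untreated, pulsed and continuously inhibited cultures with identical medium changes, and measure early and late cDNA at the switch, hourly afterward and the next day. With everything on one untreated scale, I can compare the pulsed slope against the initial untreated rise.

If it falls short, I will try a lag or a fraction that never restarts, then test that model on a pulse length withheld from fitting. Evidence for slow recovery is limited, so I cannot borrow a correction. On Friday I can report only time since the medium change, including an unknown recovery period.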